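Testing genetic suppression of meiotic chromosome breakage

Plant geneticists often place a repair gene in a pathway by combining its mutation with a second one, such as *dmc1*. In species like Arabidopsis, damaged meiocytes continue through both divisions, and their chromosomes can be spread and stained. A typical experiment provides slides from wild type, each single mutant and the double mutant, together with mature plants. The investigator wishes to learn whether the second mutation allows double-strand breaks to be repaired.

Base the verdict on cells in anaphase II to early telophase II, when sister chromatids have come apart. Earlier cells are tempting to score because their univalents are easy to recognise, but an apparently sound univalent may contain a broken chromatid. Even anaphase I and metaphase II can flatter a mutant, since centromeric cohesion persists through both.

Collect about 50 or more deciding cells for every genotype from several plants. Note bridges and fragment numbers, and express fragmented cells as a fraction of those scored for each plant. Treat earlier stages separately. If this fraction climbs between divisions more than it does in *dmc1*, suspect concealed damage.

Repair is restored only when the late fraction remains close to that of *dmc1* and breaks demonstrably form. Check seeds per silique against the same control, whose fertility is low because its univalents segregate at random.

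The evidence for masking is narrow, and unresolved links that snap later may also contribute. Measure the gap between divisions in your own material. This approach is unsuitable where damaged cells arrest earlier.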